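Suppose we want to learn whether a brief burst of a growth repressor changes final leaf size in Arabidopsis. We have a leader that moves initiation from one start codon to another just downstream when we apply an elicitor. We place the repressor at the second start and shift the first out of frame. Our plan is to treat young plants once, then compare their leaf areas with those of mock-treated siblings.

That comparison tests a burst only if the repressor is off beforehand. Ribosomes that miss the first start will make it continually, potentially stunting both groups. So, before raising plants, add two features to your frameshift. Give the first start a strong Kozak context, rich in adenine with a purine at −3, and lengthen the gap by about 15 nucleotides, staying out of frame. Use both, because each alone can leak. Induction can withstand these changes without native downstream sequence. Evidence beyond one leader is lacking, so measure resting and induced repressor first.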